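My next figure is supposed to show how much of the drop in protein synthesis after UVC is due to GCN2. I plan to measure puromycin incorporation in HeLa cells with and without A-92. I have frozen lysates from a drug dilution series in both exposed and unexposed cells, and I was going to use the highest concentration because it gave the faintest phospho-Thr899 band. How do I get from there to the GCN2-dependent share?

Revisit that concentration first. A-92 can block eIF2α phosphorylation well before Thr899 fades, and excess drug can induce it, distorting your estimate. Reblot for phospho-Ser51 over total eIF2α, and use the lowest dose that prevents the UV increase without elevating unexposed cells. At that dose, calculate the fractional puromycin signal lost after UV against the drug-only control, and do likewise for vehicle. Your estimated share is 1 − (loss with drug / loss with vehicle). Reports on this inhibitor disagree, so check the dose and estimate against GCN2 knockdown.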